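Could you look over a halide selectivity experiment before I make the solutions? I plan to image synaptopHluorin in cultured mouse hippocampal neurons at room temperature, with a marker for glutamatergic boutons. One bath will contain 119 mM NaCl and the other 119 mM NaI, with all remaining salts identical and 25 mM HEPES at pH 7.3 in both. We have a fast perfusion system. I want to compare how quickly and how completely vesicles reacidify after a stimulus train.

Keep your 25 mM HEPES and run the comparison as designed.

The buffer would need attention if you were replacing chloride with gluconate. In 20–25 mM HEPES, gluconate leaves glutamatergic vesicles partly reacidified, which looks like a chloride requirement but disappears in 5 mM HEPES or with methanesulfonate. Your replacement is iodide, and vesicles reacidify normally in it. Neither bath contains the combination that produces the plateau.

1. Make the two salines, confirm pH 7.3 and match their osmolarity.
2. Switch to the test solution shortly before recording, with the same delay for both halides.
3. Record a resting baseline, deliver identical trains and keep imaging until the fluorescence settles.
4. Use your marker to select glutamatergic boutons. Subtract the baseline, normalise each trace to the end of stimulation and fit its final level. This measures how complete recovery is.
5. Measure speed in separate trials, since the ordinary decay reflects both endocytosis and acidification. Just after stimulation, rapidly apply pH 5.25 saline with 45 mM MES replacing HEPES. This quenches surface reporter and leaves newly internalised vesicles visible.
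6. Apply the same quench without stimulation as a control, and fit the decay of the protected fluorescence in the stimulated trials. The time constant in chloride should be near 5 seconds.

Expect iodide to match chloride in both speed and extent. That would mean iodide can stand in for chloride in this assay. It would not show that acidification is independent of the anion, and iodide would be a poor choice if you wanted to reveal the effects of losing chloride. For your question about halide selectivity it is the appropriate comparison, so make up the two solutions as written.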